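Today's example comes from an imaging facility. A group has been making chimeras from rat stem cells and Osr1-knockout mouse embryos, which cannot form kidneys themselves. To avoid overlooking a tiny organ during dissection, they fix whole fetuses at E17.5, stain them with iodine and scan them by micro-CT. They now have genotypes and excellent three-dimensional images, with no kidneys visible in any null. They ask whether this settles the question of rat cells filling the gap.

A quick reading would declare the rat cells incapable, when the scans describe only the fetuses that lived to E17.5. Rat cells are poor colonisers of the mouse kidney. They generally restore it only when they make up around 30–40% or more of the tail, and embryos carrying that much appear not to get past E14.5, probably because their hearts are defective. However good your scanner is, those embryos never reach it.

So move the harvest to E13.5, since E14.5 itself leaves you no margin. Before fixing anything, note whether each embryo is alive, sample it for genotyping, and dissociate its tail to count labelled donor cells by flow cytometry. Then graph kidney number against tail percentage, genotype by genotype. Those cutoffs come from few embryos, so see where kidneys begin in your own nulls. If none reaches the expected range, the question remains open.

And if you wanted pictures of developing nephrons? Keep some kidneys unfixed, grow them on filters for five to seven days, and stain them for WT1, PAX2 and LTL.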